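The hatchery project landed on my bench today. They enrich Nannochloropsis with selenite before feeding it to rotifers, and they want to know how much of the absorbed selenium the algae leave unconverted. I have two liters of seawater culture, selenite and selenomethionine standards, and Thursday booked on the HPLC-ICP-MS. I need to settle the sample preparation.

Ordinarily I would rinse with isotonic saline, but selenite clinging to the cells could survive that and pass for absorbed, unconverted selenium. Phosphate dislodges more while mostly sparing the organic pool. So I'll resuspend and spin three times, with 25 mM sodium phosphate in every round of cold wash (0.6 M NaCl, 2.4 mM NaHCO₃, pH 7.5).

I can't assume this transfers to Nannochloropsis. I'll extract portions after each round, alongside phosphate-free controls, and look for selenite per cell leveling off without organic losses. Clean rinses wouldn't tell me what stayed attached.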